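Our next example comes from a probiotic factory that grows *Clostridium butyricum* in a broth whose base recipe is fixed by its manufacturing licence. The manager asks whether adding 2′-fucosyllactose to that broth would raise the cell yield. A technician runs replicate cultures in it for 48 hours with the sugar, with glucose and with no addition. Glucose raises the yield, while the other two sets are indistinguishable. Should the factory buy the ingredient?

You may remember that a flat result can mislead us when we ask what an organism is capable of using. Some clostridia show nothing on this sugar in Reinforced Clostridial Medium, yet consume it in yeast-Casitone. For a question about capability, we would check whether a GH95 fucosidase was secreted or accompanied by a fucosyllactose transporter, then try a second medium and measure sugar loss, however good the glucose control looked.

But notice that this factory's base recipe is fixed. The manager cares only about yield in that broth, and the technician has measured exactly that. Success in some other medium would put no more cells in the tank, so one medium is enough.

We therefore do the usual comparison. Subtract the mean yield without the addition from the mean yield with it, and judge the difference against variation among replicates. Here there is no detectable gain, although glucose shows that a gain was possible. Advise against the purchase, and write that 2′-fucosyllactose did not improve this strain's yield in the production broth over 48 hours.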